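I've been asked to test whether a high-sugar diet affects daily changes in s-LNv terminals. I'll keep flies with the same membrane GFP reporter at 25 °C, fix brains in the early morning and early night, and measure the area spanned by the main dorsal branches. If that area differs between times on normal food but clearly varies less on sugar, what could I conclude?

I'd be interpreting a weakened difference in processed tissue, which makes me pause. If processing destroys the structures that differ, it can flatten a real contrast. That happens to s-LNv bouton filopodia, which are lost on fixation, probably through poor stabilisation of thin membrane, and so have to be counted in fresh, unfixed brains.

But my area is set by the main branches, and gross arbor spread is something fixation preserves well enough to measure. I could conclude that the diet dampens the morning-to-night change in spread. I'll fix each time point as a batch, outline the arbors blind and test the interaction between diet and time.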